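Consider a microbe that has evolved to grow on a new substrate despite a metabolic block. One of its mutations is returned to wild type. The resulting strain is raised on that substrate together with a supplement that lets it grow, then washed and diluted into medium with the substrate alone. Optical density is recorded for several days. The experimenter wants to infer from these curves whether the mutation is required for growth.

Suppose it is required, but a fraction f₀ of cells carry new mutations that replace its function. If their growth rate exceeds the revertant's by s during a preculture of duration T, their fraction, while small, becomes

f = f₀ exp(sT).

Washing leaves f unchanged. In an assay inoculated at density X₀, these suppressors grow at rate μ and reach a detectable density X at

t = ln[X/(fX₀)]/μ = {ln[X/(f₀X₀)] − sT}/μ.

Growth therefore appears even though true revertants cannot grow. Many possible suppressor mutations make f₀ larger, and chance timing scatters the lags. The term most open to control is sT, since the test substrate can make s positive even when a supplement lets every cell grow.

It follows that you should replace that substrate in the preculture with one feeding the same side of the block by another route. Minimize passaging to shorten T. A substitute need not bring s to zero, so compare candidates for the least escape with the parent's phenotype preserved. Follow about eight independent precultures separately for at least five days, and sequence the whole gene wherever growth appears.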